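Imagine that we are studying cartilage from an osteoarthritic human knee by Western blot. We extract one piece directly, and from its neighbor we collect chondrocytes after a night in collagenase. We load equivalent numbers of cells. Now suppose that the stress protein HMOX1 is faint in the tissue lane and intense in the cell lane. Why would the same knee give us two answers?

Those cells were alive all night, and living chondrocytes change their expression during digestion. That much is certain. They finish with something like a hundred times the HMOX1 of cells fixed beforehand, and a blot inherits that change just as mass spectrometry does. Protein loss from fixed cells might contribute to that gap, but this remains conjecture.

So when you don't need live cells, give the cartilage 2 hours in 0.1% paraformaldehyde at 4°C, wash it, and only then digest. Blot the cells it releases, and back up your important bands with undigested tissue.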